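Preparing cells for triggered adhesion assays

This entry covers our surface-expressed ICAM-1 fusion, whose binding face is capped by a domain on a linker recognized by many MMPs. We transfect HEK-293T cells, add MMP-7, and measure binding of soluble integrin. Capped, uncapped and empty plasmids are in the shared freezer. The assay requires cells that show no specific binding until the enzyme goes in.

1. Build a control with a 3C protease linker of equal length. If it binds undigested, fix the cap. If only the MMP version does, suspect the cells.
2. Use a host lacking MMP-2, -11, -15, -16 and -17. Parental HEK-293T expresses all five and can strip off nearly every cap. To make the line, electroporate Cas9 with three guides per gene, sort single cells and sequence all targets. Budget several weeks or longer.
3. Compare uncapped expression with parental cells, because clones vary.
4. Transfect at about 70% confluence, switch to Opti-MEM at 24 hours and collect at 48 hours.
5. Treat marimastat as a stopgap, because some activation persists. Apply the lowest nontoxic dose at which background plateaus, starting at transfection. Wash it out just before a short digestion so that MMP-7 can work.
6. Validate every construct, since the evidence is slim and experience elsewhere is mixed. Using expression-normalized signals, calculate leak as (undigested − mock)/(uncapped − mock). It should match the 3C control, and digestion should restore roughly uncapped binding.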